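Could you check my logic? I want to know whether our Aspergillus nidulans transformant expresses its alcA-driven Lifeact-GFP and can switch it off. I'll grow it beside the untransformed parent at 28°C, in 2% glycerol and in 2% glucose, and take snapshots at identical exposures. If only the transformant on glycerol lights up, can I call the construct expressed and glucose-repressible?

Most people would ask about autofluorescence, but your parent strain covers that. A subtler issue is that your probe binds living machinery, and aids to observation can disturb their subjects. Anaesthetising zebrafish embryos during warming, for example, silences one heat shock reporter, probably by stopping muscle activity.

Lifeact does disturb actin: on glycerol, cables grow about six times too slowly, which is why rate measurements call for the weaker expression in 2% threonine plus 0.01% glucose. But that only misleads when the conclusion rests on cable behaviour. Yours rests on whether fluorescence appears, and a stabilised cable still glows.

So yes, that result would support both claims. Go ahead with glycerol and glucose, and compare the snapshots as planned.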